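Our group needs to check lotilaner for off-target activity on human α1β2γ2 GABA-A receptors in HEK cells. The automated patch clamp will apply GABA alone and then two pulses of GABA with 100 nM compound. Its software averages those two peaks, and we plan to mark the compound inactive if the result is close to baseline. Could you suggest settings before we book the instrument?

Turn off that averaging and export both peaks. On wild-type fly RDLac in oocytes, 100 nM lotilaner with 1 μM GABA gives a first peak averaging about 30% above control and a second about 30% below. Your software would call that inactive. Human receptors may do nothing of the kind, but separate peaks will let you see.

Use only wells with no earlier drug exposure. Set GABA at your receptor's EC10 or lower, and require stable responses by the fifth baseline pulse. Disable any compound pre-addition, then co-apply at least twice. Normalize each peak and end-of-pulse current to that fifth response, and average about ten cells for each pulse position.

Reserve wells for an open-channel blocker known to work on this subtype, which should inhibit from pulse one. Also include the chirally pure inactive enantiomer at 100 nM, which should average within about 10% of baseline.

If lotilaner raises the first peak and lowers the next, report both effects. Mark it inactive at this concentration only if each pulse matches the inactive control.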